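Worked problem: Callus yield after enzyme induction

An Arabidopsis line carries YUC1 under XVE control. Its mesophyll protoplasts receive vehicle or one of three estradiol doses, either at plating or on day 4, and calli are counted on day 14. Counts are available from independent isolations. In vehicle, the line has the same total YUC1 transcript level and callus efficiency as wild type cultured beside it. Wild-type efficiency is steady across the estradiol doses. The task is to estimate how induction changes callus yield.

The choice of reference depends on the state of the uninduced cells. When a construct leaks enough of a dose-sensitive enzyme to promote callus, vehicle wells already contain part of the effect. Dividing by them understates the benefit, and the line must be judged against wild type at each dose.

Here, the vehicle-treated line matches wild type in both transcript and callus formation. It is therefore a sound baseline, and the ordinary comparison of induced with vehicle applies.

Calculate each well's efficiency as calli divided by protoplasts plated, averaging any subsamples first. Fit a model with treatment as a factor and isolation as a block. Compare each estradiol dose with vehicle added on the same day, and adjust for multiple comparisons. Report the ratio of induced to vehicle efficiency with its confidence interval.

Keep the two induction days separate, since cells about to divide may respond differently from freshly plated cells. A ratio convincingly above one indicates promotion at that dose and time, while one convincingly below one indicates inhibition.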